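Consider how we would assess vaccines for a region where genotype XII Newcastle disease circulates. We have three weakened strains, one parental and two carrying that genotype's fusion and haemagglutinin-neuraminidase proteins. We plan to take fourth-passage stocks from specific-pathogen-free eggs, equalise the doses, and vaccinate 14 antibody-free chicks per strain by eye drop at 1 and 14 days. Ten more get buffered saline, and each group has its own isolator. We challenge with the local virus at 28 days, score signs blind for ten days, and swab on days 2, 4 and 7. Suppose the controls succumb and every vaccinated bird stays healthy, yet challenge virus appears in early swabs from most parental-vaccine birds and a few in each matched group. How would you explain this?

If this experiment misled you despite sick controls and healthy vaccinees, I would look first at the stocks, because neither outcome verifies what was in each vial. Egg passage could introduce surface-protein changes, or strains could become mixed. However, four passages is little opportunity for a change large enough to erase the antigenic match, which involves many sites on two proteins. Substantial mixing would tend to make the groups alike, whereas both matched vaccines differ from the parent in the same direction. Sequencing the stocks is a reasonable identity check, but this is an unlikely explanation.

The other step those controls can't see is what the swab assay detects. Residual live vaccine could be mistaken for challenge virus by a generic test. But you are swabbing at least 16 days after the booster, when vaccine shedding should be slight, and an assay confusing the shared genotype XII sequences would inflate positives in the matched groups. It would take persistent shedding peculiar to the parental vaccine to create your pattern, and identifying the virus as the challenge strain excludes that.

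The biology accounts for the result readily. Newcastle disease viruses belong to one serotype, so the parental vaccine induces enough cross-reactive immunity to prevent systemic disease. Preventing replication at the mucosal entry site is more demanding. Antibodies raised against matching fusion and haemagglutinin-neuraminidase proteins neutralise the local virus more efficiently, so fewer birds shed detectably, although some still become infected.

I would read this as full clinical protection from all three vaccines, with better but incomplete control of infection and shedding by the matched pair, most likely because of their closer antigenic fit. The early positives are expected from non-sterilising immunity and don't indicate faulty stocks. The matched vaccines are the better candidates for limiting spread in your region, though reduced transmission itself has not been measured here.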